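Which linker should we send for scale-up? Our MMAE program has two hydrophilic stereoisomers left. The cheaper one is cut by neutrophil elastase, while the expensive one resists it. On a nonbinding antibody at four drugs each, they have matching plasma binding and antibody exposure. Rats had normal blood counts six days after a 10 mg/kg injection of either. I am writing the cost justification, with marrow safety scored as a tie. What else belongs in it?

Change that score to "unresolved" before you commit money. Counts taken within a week of one injection seem mostly to report hydrophobicity and nonspecific uptake, so two hydrophilic isomers would be expected to tie. Any penalty for protease sensitivity appears to build over repeated doses, and your cheaper linker has yet to face that test.

Run vehicle and both conjugates in five or six rats each, giving 10 mg/kg intravenously on days 1, 8, 15 and 22. Measure neutrophils and reticulocytes before the second and fourth injections and on day 29. Then grade myeloid and erythroid cellularity in sternum and femur. Base the safety score on the difference between conjugates over days 22 to 29.

If the cheaper isomer falls behind late and histology agrees, weigh that liability against the savings. If they still tie, your cost argument is much stronger. The schedule has limited evidence behind it and the minimum number of doses is unknown, so keep all four and save money by omitting interim necropsies.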